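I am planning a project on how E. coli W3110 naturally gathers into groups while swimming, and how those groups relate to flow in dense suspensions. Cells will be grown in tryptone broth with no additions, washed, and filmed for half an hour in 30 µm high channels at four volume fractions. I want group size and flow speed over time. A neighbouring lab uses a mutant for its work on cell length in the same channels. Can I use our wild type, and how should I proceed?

Yes, the wild type is the strain you need. Length experiments often use cephalexin, which can make W3110 far more prone to clump, so that treated and untreated samples differ in two ways at once. Those experiments are best started in Δflu. Your broth contains no drug, so there is no drug-induced clumping to confuse matters. Moreover, flu encodes Antigen 43, which mediates ordinary aggregation in W3110. Deleting it would remove part of the behaviour you want to measure.

1. Grow each culture at 34 °C and harvest at an OD600 of 0.7, so that all preparations start from a similar state.

2. Wash gently into motility buffer, using the same spins and pipetting each time. Handling can alter both aggregates and flagella.

3. Look at a diluted drop to confirm that the cells swim.

4. Prepare the four volume fractions from one stock. Mix each in the same way just before loading, and call that moment time zero.

5. Record short movies at regular intervals through the half hour. Keep temperature and imaging depth fixed, and choose field positions in advance so that large aggregates do not draw your attention.

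6. Follow groups across frames. Score an aggregate only when its cells remain attached, since dense swimmers also form passing swirls that look like clusters in a still image.

7. Measure aggregate number and projected area, and obtain flow speed from the same movies by image velocimetry.

8. Repeat on separate days with fresh cultures, changing the loading order so that density is not tied to time spent on the bench.

For each volume fraction, plot aggregate size and flow speed against time. Keep fields containing aggregates in the analysis, because they are your data, and run the project with flu intact.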